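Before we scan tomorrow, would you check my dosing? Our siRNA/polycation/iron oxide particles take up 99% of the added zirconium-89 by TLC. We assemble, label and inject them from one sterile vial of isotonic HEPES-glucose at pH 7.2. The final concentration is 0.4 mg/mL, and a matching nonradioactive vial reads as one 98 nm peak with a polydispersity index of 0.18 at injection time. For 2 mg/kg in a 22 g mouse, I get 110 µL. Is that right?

Yes, 110 µL is right. The time to worry about particles like yours is when they are desalted into PBS on a PD-10 column. That step can produce micron-scale aggregates, so the pool is then passed through a 0.22 µm PVDF filter and the dose recalculated from what comes through.

Your particles stay in one vial and meet neither resin nor PBS. Your size reading also describes the material as it will be injected, and it shows a single narrow population. Adding a filter to remove aggregates would only cost you material.

Proceed as you planned. Confirm tomorrow's incorporation by TLC, mix gently, and measure the activity per milliliter. Weigh each animal and multiply its mass by the dose, then divide by the vial concentration. For your example, 0.022 kg × 2 mg/kg ÷ 0.4 mg/mL gives 0.11 mL. Check that your protocol allows this volume and that it supplies enough activity for the scan. Finally, subtract the activity left in the syringe, correcting for decay, to record what each mouse received.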